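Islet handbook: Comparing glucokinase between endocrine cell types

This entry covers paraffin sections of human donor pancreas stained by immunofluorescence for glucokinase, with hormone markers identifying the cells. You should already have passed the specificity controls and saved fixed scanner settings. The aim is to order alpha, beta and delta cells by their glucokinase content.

A single stain may put these types in the wrong order, because a specific antibody can detect its target unevenly between them.

1. Co-stain with another host's antibody, preferably against a different epitope, since extra donors only repeat the bias.
2. Rank the types separately by each background-subtracted signal, since overall correlation can hide a discordant minority.
3. Accept only differences that agree in direction and clearly exceed the antibodies' disagreement.
4. Otherwise, report antibody-specific labeling and seek antibody-free evidence, because averaging cannot show which is right.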